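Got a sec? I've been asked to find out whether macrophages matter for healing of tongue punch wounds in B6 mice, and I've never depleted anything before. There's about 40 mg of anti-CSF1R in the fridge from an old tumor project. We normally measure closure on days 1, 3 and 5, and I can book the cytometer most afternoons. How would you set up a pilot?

I'd compare anti-CSF1R with isotype, first checking what it depletes in the tongue. In Candida-infected tongue, a short course removes Langerin+ dendritic cells but can leave MHCII+ macrophage numbers near normal. Longer dosing and wounds may differ. Confirm the clone, storage history and absence of azide or precipitate. Assuming it's AFS98, the control is rat IgG2a.

Start with three unwounded mice per group. Give 1 mg intraperitoneally on day −7, then 0.5 mg on days −5, −3 and −1, and harvest on day 0. Include 1 mg/mL trypsin in the digest to release intraepithelial cells. Stain for viability, CD45, CD11b, Ly6G, Ly6C, CD64, F4/80, CD11c, MHCII and Langerin, adding counting beads. Count Langerin+ cells separately, since in tongue they are CD64-high and can pass for macrophages. Avoid relying on CD115, because the treatment can mask it. I'd want roughly 80% fewer Langerin-negative macrophages.

If that works, wound six mice per group on day 0 after the same regimen, continuing 0.5 mg on days 1 and 3. Measure closure blind on your usual days, then split the day 5 tongues between flow and histology. Add three per group for day 3 flow, since incoming monocytes can refill wounds despite blockade. Altogether that uses about 38 mg, so drop to five closure mice per group if your stock is short. Get the dosing onto your animal protocol, weigh daily and provide soft food.

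If depletion is poor, try one to two weeks of PLX5622 chow. If recruited cells dominate, Ccr2 knockouts are the better test. A pilot this small will only reveal large effects, and losing Langerin+ cells could contribute to any change in healing.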